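Six hours after the enzyme p97 is inhibited, human cells can have a normal DNA-content profile while barely advancing through their division cycle. Every phase slows together, so the share of cells in each stays the same.

In yeast, an acetyl mark on newly deposited histones can remain flat at a mended DNA break despite active deposition, probably because it is promptly erased. Neither steady reading reveals how much is passing through.

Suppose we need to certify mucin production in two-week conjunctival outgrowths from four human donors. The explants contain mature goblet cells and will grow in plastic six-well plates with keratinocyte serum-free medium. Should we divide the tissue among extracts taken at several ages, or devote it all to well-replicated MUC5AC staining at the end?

Final staining also reads a level in place of a flow. Like the stalled cell-cycle phases, goblet cells may remain occupied with nothing new arriving, so the error runs opposite to the histone case and passes inactive cultures. Staining and secretion can outlast detectable MUC5AC mRNA and almost all full-size protein, perhaps through residual stores. Use the extracts.

1. Freeze RNA and protein from dispase-isolated donor epithelium on day 0.
2. Harvest outgrowths on days 7 and 14, excluding explants.
3. Measure MUC5AC mRNA, protein around 500 kDa and above, and stored and secreted mucin.
4. Compare with day 0, and pass only cultures in which all four remain measurable and hold up between harvests.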